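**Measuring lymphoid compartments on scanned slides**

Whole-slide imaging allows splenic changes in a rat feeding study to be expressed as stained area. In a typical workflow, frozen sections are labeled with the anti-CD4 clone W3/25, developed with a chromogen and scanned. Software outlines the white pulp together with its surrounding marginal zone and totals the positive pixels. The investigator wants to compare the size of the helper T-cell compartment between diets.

The positive area must be divided by anatomical region before it is assigned to a cell type. In the rat, most marginal zone B cells carry surface CD4, and nearly half carry about as much as T cells. Because the rat marginal zone is broad, these cells can contribute a substantial stained area. A diet that narrowed this zone would appear to reduce helper T cells even if none had been lost. Experience with mice gives no warning, since their marginal zone B cells lack CD4, and raising the intensity threshold cannot separate equally bright cells.

First, annotate four regions and report each separately. Signal in the periarteriolar sheath comes mainly from T cells. Signal in the marginal zone comes mainly from its B cells. Red pulp signal largely represents macrophages and monocytes, and follicles should be mostly negative.

Second, verify these assignments by two-color staining on an adjacent section. Pair CD4 with IgM or HIS57, and look for both labels on the same marginal zone cells.

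Third, pair CD4 with CD3 or TCRαβ, and score only double-positive cells as CD4 T cells. Divide their number or area by the tissue area examined, and compare diets using one summary value per animal.

Fourth, investigate the marginal zone signal before treating it as background. Stain a spleen suspension with another clone, such as OX-35, and exclude CD11b/c-positive and OX-62-positive cells. Examine CD4 on both the CD45RA-positive, HIS57-bright population and the IgM-high, IgD-low population. Bright CD1d is an inadequate substitute because macrophages and dendritic cells share it.

The pattern is documented in young adults of two inbred strains, so confirm it in controls of other ages or stocks. It also matters if spare tissue is used for B-cell isolation, where anti-CD4 would be expected to remove marginal zone cells selectively and should be omitted.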